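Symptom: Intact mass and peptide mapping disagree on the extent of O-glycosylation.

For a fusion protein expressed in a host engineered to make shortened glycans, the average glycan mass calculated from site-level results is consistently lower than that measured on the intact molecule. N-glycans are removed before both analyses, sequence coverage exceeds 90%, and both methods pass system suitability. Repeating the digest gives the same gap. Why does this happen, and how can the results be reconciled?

Peptide mapping is most likely undercounting the glycans. Glycopeptides generally ionize less efficiently than their bare counterparts, and heavily modified ones can be missed altogether. Coverage can exceed 90% on unmodified peptides alone, and repeating the digest repeats the bias.

Check these causes in order:

- Glycoforms may be missing or under-responding. Look for serine- and threonine-rich gaps, allow more glycans per peptide in the search, and sum all charge states. Add a second protease and bypass trapping or desalting to retain hydrophilic peptides. If the host is a COSMC knockout, search for Hex1HexNAc1 (+365.1322 Da) alongside Tn, since a little core 1 can persist even in PNA-negative material. This is not seen in every lab, so check matches for the oxonium ion at m/z 366.140.
- Sugars may be lost in the source. Bare peptide that coelutes exactly with its glycopeptide reveals this, and gentler source settings reduce it.
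- The calculation may omit unlocalized glycans. Sum average glycan mass across non-overlapping peptides, regardless of site assignment, and count both chains of a dimer.
- The intact value may be inflated. Check adducts, glycation, residual N-glycans and deconvolution settings.

The quickest discriminator is to measure the glycosylated region as a subunit, where ionization bias is smaller. Agreement with the intact result implicates the map. Desialylating both preparations also helps, because a shrinking gap points to sialylated forms.

If disagreement persists, use quantitative monosaccharide analysis as the referee and correct peptide responses with synthetic standards. Report total glycan load from the verified intact mass, and site distribution from mapping, labelling uncorrected occupancies as apparent.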